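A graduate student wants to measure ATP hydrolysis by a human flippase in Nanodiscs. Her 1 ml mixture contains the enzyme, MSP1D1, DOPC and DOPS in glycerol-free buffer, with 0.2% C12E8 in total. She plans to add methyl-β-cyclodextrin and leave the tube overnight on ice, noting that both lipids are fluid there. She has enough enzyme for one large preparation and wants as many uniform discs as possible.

**1. Which choice most threatens her yield?**

Assembling on ice does. With cyclodextrin, these lipids make fewer well-formed discs when cold, despite remaining fluid. Detergent is thought to be captured before the lipids can redistribute properly, and she cannot rely on an overnight wait to make up for it.

**2. What should she do instead?**

She should equilibrate the tube at 30 °C for 5 minutes. Her detergent concentration is 18.6 × 0.2, or 3.7 mM, so she adds 3.7 µmol of cyclodextrin in one shot and mixes immediately. After 15 minutes at 30 °C, she centrifuges at 100,000 × g for 20 minutes at 4 °C and performs cold, detergent-free size exclusion.

**3. What should she verify on an aliquot first?**

Flippase and scaffold should share a narrow 280 nm peak preceding empty discs. After resolubilisation with detergent and substrate, turnover per enzyme should match the original preparation. These checks matter because the temperature advice rests on empty discs, and enzymes differ in heat tolerance.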